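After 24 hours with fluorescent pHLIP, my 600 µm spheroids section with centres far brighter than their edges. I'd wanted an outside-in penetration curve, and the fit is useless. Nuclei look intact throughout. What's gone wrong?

Probably nothing has gone wrong. pHLIP accumulates where extracellular pH is low, and after 24 hours it has had time to reach the acidic core. Your profile mostly reflects retention, so an outside-in decay won't fit. Intact nuclei argue against necrotic trapping.

- For penetration, section at about 0.5, 1, 2, 4 and 8 hours, ideally using a non-inserting control peptide with the same dye. Keep washes brief and identical, since that control washes out easily.
- To confirm pH dependence, check that the control leaves the core dim at 24 hours, or label in strongly buffered pH 7.4 medium, which should weaken the central signal. An unlabelled section will check for autofluorescence.

Keep your current images and plot intensity against depth from the surface in 20 µm bins. You may see a dip just inside the rim, where surface sticking fades and acidity is still mild. Report the core-to-rim ratio as a measure of accumulation, remembering that the rim signal is probably nonspecific.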